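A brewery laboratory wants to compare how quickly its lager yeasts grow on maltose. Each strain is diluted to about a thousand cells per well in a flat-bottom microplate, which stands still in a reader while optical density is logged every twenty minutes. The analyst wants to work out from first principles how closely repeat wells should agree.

Sampling N founders gives relative error 1/√N, here 3%. However, founders sink and multiply into separate colonies. If these cover a fraction f of the beam and have transmittance t, then

OD = −log10(1 − f + ft).

Because the beam samples only part of the floor, f depends on colony placement, so equal counts can give unequal curves. A continuous lawn makes f equal one, removing that dependence.

Therefore, start near cuvette OD600 0.01 in 200 µL. This model cannot fix the threshold, so confirm even coverage and matching curves in four wells per strain.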